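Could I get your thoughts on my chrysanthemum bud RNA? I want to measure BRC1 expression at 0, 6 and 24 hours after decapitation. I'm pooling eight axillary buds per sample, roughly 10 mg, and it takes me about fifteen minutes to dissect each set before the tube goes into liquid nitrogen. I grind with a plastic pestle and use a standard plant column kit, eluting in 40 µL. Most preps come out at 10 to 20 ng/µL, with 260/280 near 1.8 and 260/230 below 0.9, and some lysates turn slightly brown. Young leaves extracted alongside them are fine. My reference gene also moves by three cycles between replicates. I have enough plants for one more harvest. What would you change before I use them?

Freeze each bud as you cut it, in a tube standing in liquid nitrogen. Fifteen minutes unfrozen invites degradation, browning and changes in BRC1.

Next, grind frozen with steel beads, since buds escape plastic pestles. Add 1 to 2% PVP-40 and fresh 1% mercaptoethanol to the lysis buffer for phenolics. Add an extra wash and dry spin for salt carryover, then elute in 30 µL.

Try this on spare buds before harvesting. Check integrity and run a tenfold cDNA dilution: a shift well below 3.3 cycles indicates inhibitors. If browning or inhibition persists, use CTAB extraction followed by column cleanup.

For the real run, treat with DNase, equalize input by fluorometry, and use two validated reference genes, since bud activation can shift them.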